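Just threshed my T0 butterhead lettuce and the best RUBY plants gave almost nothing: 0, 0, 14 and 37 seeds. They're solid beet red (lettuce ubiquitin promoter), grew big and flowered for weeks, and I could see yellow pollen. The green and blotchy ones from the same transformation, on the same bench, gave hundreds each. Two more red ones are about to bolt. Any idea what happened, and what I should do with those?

My best bet is that very strong RUBY expression made them largely male sterile, since the paler plants set well on the same bench. Solid red lettuce with this promoter can grow vigorously and make yellow pollen yet set a few dozen selfed seeds at most. The metabolic cost of making pigment may be why, but that's unproven. Tetraploidy or other tissue culture damage is the runner-up, but shouldn't track color.

I'd put most effort into wild-type pollen on the two remaining plants, from their first flowers, since the female side usually still works. Sow staggered wild type now, and use green siblings if nothing else is flowering, though they may carry a silenced T-DNA. As heads open in the morning, rinse off the mother's pollen before the stigmas curl, dry them, and dab with a donor head. Do 20 to 30 heads per plant, tag them, and harvest about two weeks later. Plan on tens of seeds and keep the red seedlings. Let the rest self, ideally below 25°C, and root some side shoots as insurance.

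To confirm the cause, compare their pollen with a green plant's using Alexander stain, and cross a few heads the other way. Hybrids only on the red mother point to bad pollen, while hybrids only on the green mother point to a female problem. Unusually large pollen and stomata would justify a ploidy check.

Germinate some of your 51 seeds on filter paper at 18 to 20°C, bearing in mind that homozygotes may be hard to recover, so you may need to maintain hemizygotes. If the problem persists, use paler lines or a weaker promoter such as Arabidopsis ubiquitin 10.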